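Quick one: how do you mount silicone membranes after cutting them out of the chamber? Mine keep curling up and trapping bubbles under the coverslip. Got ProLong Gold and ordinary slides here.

Stick the membrane flat to the slide first, cells up, then add mountant and coverslip.

- Fix and stain in the intact chamber, then cut a piece smaller than your coverslip with a fresh scalpel, avoiding the thick edges, which encourage curling. Notch a corner for orientation.
- Blot the underside and lay it on a clean, dry slide, since silicone grips dry glass. Keep the cells damp.
- Add 20 to 30 µl of room temperature ProLong Gold and lower a #1.5 coverslip slowly from one edge.
- Cure flat in the dark for 24 hours, then seal with nail polish.

If it still curls, cut smaller pieces, about 5 mm square, and rest a small coin on the coverslip while it cures.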